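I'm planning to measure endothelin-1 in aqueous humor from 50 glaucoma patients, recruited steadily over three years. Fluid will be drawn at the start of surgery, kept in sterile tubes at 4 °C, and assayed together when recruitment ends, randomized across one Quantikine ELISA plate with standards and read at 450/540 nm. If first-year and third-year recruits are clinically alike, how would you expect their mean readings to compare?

If I imagine a perfect standard curve and a misleading result, I have to look at what happened before the plate. The standards are freshly prepared, and randomization only deals with well position, so neither sees the time spent in the tube. These samples are held at 4 °C, as liquids. First-year samples will wait about two and a half years on average, and third-year samples about six months.

Would endothelin-1 survive that? It is a 21-residue peptide present at roughly picograms per millilitre, in a fluid with little protein to compete for the tube wall. Sterility prevents microbial growth, but it does not stop endogenous peptidases, oxidation or adsorption. Its disulfide bonds offer some protection, yet a loss of only 1% a week would leave the older group reading about 35% of the younger. Even a 20% gap needs only about 0.2% a week. I don't know the actual rate, but refrigerated peptide samples are normally trusted for days, so losses at least that large seem likely.

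Could evaporation offset this? Small volumes in poorly sealed tubes can concentrate appreciably over years, but with good screw caps I would expect peptide loss to dominate. Any evaporation would add scatter without restoring the original values.

I therefore expect the first-year mean to be lower, probably substantially, with some readings below the quantification limit. The third-year samples will probably be depleted too, and if both groups approach the assay floor, similar means would not demonstrate stability. I would put each sample on ice, transfer it promptly to sealed low-binding tubes and freeze it at −80 °C, thawing once for the assay. Aliquots of a spiked pool, frozen at the outset and tested periodically, would check for remaining drift.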